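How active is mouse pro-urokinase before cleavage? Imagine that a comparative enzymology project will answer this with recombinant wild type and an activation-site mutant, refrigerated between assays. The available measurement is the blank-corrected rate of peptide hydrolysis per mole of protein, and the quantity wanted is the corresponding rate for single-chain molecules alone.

Try storing both with 10 mM benzamidine, removing it by size exclusion immediately before assaying.

With two-chain fraction f, precursor activity z and much larger enzyme activity e, the measured rate is v = z + f(e − z). Inhibited storage aims to keep f from growing, since size exclusion cannot lower it.

Uninhibited, refolded human precursor gains about tenfold in activity over a refrigerated month, and its plasmin-resistant K158E mutant reads slightly higher. Neither the mouse proteins' behaviour nor benzamidine's protection follows from that, so compare fresh and stored samples. Because f cannot be negative, report z ≤ v.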